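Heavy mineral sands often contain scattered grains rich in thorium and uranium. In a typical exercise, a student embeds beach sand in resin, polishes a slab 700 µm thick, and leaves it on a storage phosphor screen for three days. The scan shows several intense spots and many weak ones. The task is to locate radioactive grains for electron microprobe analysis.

Mark the spots that stand clearly above local background, and align the scan with a microscope image of the slab. Estimate background and its scatter from grain-free resin, and use the slab's edges as alignment guides. Weak spots belong on the candidate list along with intense ones.

A slab this thick would need more scrutiny in a high-voltage gas detector. In that instrument, surface air pockets on sections over about 100 µm can create weak false spots, probably by electrical discharge, so each spot's count rate must be checked for steadiness. Here the image came from a phosphor screen, which stores energy passively, without a gas under high voltage. That artifact cannot arise, and there is no reason to thin the slab or seek a record of counts against time.

Proceed to the microprobe and identify the grain beneath each mark. Report the exposure time, thickness, and selection criterion. Treat the list as incomplete, because neighbouring grains can blur together and weak or buried ones may go undetected.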